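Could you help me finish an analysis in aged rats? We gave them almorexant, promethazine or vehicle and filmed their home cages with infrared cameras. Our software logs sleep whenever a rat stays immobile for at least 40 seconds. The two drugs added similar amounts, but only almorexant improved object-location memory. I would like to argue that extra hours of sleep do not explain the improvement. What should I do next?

Record EEG/EMG alongside video in a subset, under vehicle and both drugs, keeping your doses and timing. Cameras, like piezo sensors, can mistake sedated wakefulness for sleep, and promethazine may cause more of it than almorexant. Equal immobility can therefore hide unequal sleep, even after vehicle subtraction.

Next, estimate the between-drug differences in EEG total and NREM sleep. Make your argument only if both confidence intervals contain nothing but differences that are small beside the sleep gained. Otherwise, adjust the doses using EEG, and report that longer sleep could still explain the better memory.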